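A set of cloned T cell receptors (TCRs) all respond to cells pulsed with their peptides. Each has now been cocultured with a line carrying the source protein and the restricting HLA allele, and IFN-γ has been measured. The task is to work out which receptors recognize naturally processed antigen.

Activation requires peptide-HLA display above a receptor's threshold. Display depends on antigen supply and the cell's processing, both of which pulsing bypasses. Silence on one line can therefore mean scarce antigen, an unfavorable background or an inadequate TCR.

It follows that you should screen from the outset on high- and low-antigen targets spanning at least two unrelated, HLA-matched backgrounds, with antigen-negative counterparts. Because display differs between epitopes, a target becomes informative only when some TCR against that same epitope responds specifically. Only failure on such a target justifies rejection for nonrecognition.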